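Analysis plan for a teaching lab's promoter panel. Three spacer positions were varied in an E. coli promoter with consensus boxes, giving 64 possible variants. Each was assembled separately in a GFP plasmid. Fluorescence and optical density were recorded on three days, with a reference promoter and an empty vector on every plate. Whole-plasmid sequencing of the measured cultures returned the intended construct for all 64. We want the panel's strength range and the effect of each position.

Put every culture on a common scale first, because differences in cell density and day can distort the ranking. Subtract medium blanks and calculate F, fluorescence divided by optical density, within the same exponential growth window. Then use the controls on each plate to obtain

relative activity = (F of variant − F of empty vector) / (F of reference − F of empty vector).

Consensus promoters can raise a concern about missing variants. When clones are picked from a pool, the strongest may never have formed colonies, which lowers the apparent ceiling and favors weakening motifs. Here all 64 possible variants were present and intact in the measured cultures. Nothing was filtered out, so the analysis needs no extra libraries for comparing colony yield or composition, and it proceeds as usual.

1. Inspect the growth curves and confirm that fluorescence lies within the reader's linear range. Repeat wells with technical faults, using the same criteria for every variant.
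2. Calculate each variant's mean activity and confidence interval, treating days as the independent replicates. Flag any signal indistinguishable from the empty vector as below detection.
3. Fit log activity for measurable variants against the base at each of the three positions, with day as a blocking factor. Express the coefficients as fold changes.
4. Add pairwise interactions to see whether one position's effect depends on another. Examine the residuals, and adjust for multiple testing when reporting individual contrasts.
5. Measure the highest and lowest few variants again from fresh cultures, since extremes chosen from noisy readings tend to be exaggerated.
6. Report the confirmed minimum and maximum with their uncertainties, together with the full ranked table.

The upper value will be stated as the maximum reporter output of this complete panel under these growth conditions. Conclusions will cover the three positions varied in this plasmid and host.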